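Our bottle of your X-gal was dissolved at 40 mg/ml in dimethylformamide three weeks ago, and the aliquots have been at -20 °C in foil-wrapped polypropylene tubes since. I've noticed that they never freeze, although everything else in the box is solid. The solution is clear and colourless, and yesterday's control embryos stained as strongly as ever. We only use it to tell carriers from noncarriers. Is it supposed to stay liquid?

Yes, it's supposed to stay liquid. Dimethylformamide freezes at about -61 °C, so a -20 °C freezer won't solidify it as it does aqueous or DMSO stocks. A clear, colourless solution and strongly stained controls mean your X-gal is fine, so carry on genotyping with it.

- Keep storing it as you are, and it should last for months.
- Pipette straight from the cold tube and recap promptly to keep moisture out, using gloves and a fume hood for the DMF.
- Replace an aliquot if it turns distinctly pink or yellow, or your controls start to weaken.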